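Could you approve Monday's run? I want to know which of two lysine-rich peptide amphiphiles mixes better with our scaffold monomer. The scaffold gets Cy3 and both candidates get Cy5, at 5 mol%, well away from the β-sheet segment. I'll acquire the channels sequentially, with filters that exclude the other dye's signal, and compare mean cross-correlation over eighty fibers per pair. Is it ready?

Most people would ask about bleed-through, but your acquisition settings deal with that. My concern is that a single decorated version speaks for each molecule. Decorations can add contacts or block them, with different consequences for different carriers. The self-pairing tag GST, for example, lets inactive Parkin enzyme accumulate on damaged mitochondria, probably by bringing partners along, and so hides its defect. Cy5 might similarly flatter one candidate, or handicap it, and you could discard the better mixer.

The plan needs two additions. Swapping Cy3 and Cy5 can change the mean and distribution of correlations even with your loading and placement, so sharing a dye doesn't guarantee that bias cancels. First, make six conjugates and image all four co-assemblies. If swapping moves a mean about as much as the candidates differ, images can't choose between them.

Second, test unlabeled mixtures for departures from additive circular dichroism at fixed total concentration. Also dilute them 100-fold into D2O, confirm that fibers persist, and follow each monomer's exchange by mass spectrometry. Prefer the candidate that both tests support.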